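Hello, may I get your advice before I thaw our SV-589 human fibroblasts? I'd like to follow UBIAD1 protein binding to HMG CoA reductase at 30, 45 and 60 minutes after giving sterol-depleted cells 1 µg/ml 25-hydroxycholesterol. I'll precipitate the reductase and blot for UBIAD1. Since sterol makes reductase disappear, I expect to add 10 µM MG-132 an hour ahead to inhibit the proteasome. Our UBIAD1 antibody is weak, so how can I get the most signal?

Run the whole time course without MG-132. In sterol-treated SV-589 cells it cuts the UBIAD1 recovered with reductase, even though it protects reductase and boosts recovery of another partner, Insig-1. With a weak antibody, you can ill afford that loss.

Add sterol directly to the depleted cultures and keep your three harvests, since binding is present by 30 minutes and continues while reductase dwindles. Use equal cell numbers, and read UBIAD1 against a control IgG precipitate. Your reductase bands will fade, but take that trade for the extra UBIAD1.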